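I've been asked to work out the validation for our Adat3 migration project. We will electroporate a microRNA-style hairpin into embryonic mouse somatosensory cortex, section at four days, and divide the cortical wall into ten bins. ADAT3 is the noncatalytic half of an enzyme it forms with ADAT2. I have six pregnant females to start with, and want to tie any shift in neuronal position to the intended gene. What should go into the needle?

My instinct is to put back exactly what I remove. But the functional unit here contains two different proteins, and I'd be driving expression of just one. Wherever a protein needs a binding partner to remain soluble, the available partner can limit how much of the added material works. Leaving that partner's gene untouched doesn't guarantee a surplus.

For me, the limiting item would probably be endogenous ADAT2. That explanation is an inference from ADAT3's tendency to aggregate in vitro, but the practical point stands: ADAT3 alone doesn't repair this migration defect. I could spend all six litters making a specific hairpin look nonspecific.

The key mixture will therefore contain the hairpin, resistant ADAT3 and ADAT2, with matching neuronal promoters. I'll compare it with a non-targeting control and with knockdown plus empty vector or either single subunit. Keeping ADAT2 in the mixture, I'll try ADAT3 plasmid at 0.5, 0.75 and 1 µg/µl, since small dose differences can separate partial from full recovery. ADAT2 and the pair also need testing without knockdown. I expect only the pair to approach control positioning, and I won't call the hairpin off-target because ADAT3 fails on its own.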